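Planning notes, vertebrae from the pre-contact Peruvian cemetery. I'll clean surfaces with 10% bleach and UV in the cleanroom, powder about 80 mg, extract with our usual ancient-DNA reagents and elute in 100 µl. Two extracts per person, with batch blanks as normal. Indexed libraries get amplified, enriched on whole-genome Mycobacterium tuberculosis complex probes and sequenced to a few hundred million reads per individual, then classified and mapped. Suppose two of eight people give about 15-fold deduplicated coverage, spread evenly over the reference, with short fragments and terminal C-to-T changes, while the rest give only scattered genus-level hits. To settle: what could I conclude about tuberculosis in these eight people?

My first question is whether soil mycobacteria could imitate this result. They are common in buried bone, their DNA can be old and damaged, and capture will enrich whatever resembles the probes. But their reads pile up in conserved genes and carry many mismatches. To produce even, 15-fold deduplicated coverage, an organism would have to resemble the tuberculosis complex across essentially its whole genome. Environmental relatives can explain the scattered genus-level hits, but not those two genomes.

Next I consider modern DNA from reagents or the laboratory. It would have to supply almost all of that coverage, in two people only, while also showing short fragments and terminal C-to-T changes. That is very unlikely, and surface bleaching would not create this combination convincingly. Agreement between each person's extracts and clean batch blanks would complete the case.

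Then I ask how much the other six results mean. Here the limitation is real. Bacterial DNA is patchy within a skeleton, pulmonary disease may leave none in the vertebrae, and preservation varies between burials. Deep sequencing cannot recover molecules that were absent from the powder. Host DNA recovery would help me judge preservation, but even good preservation would not exclude infection.

I would conclude that two of the eight people carried authentic ancient M. tuberculosis complex DNA and were infected, most likely with disease that had reached the bone or bloodstream. For the other six, I would report tuberculosis as not detected, treating their hits as probable environmental background. Two of eight is thus a minimum for this group and not a prevalence estimate for the population. I would name the lineage only after SNP analysis, which this coverage should support, because mapping to the M. tuberculosis reference does not distinguish it from close relatives such as M. pinnipedii.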